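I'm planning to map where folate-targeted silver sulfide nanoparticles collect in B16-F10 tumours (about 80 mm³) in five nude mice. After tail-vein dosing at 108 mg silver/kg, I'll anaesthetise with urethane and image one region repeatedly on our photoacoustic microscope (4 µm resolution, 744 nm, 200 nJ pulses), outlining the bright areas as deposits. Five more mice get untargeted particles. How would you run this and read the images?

The natural reading is that bright areas are silver sulfide deposits. But what else absorbs at 744 nm? Blood does, modestly, so vessels may show. More seriously, B16-F10 tumours are usually packed with melanin, which absorbs strongly there, even in a nude host. Both groups would have bright patches without any particles, and pigment differences between tumours could mimic targeting.

I'd scan before injection, keep the mouse and pulse energy fixed, and map increases in registered images, with vehicle-injected controls for drift. Confirm tumour silver by ICP-MS. If melanin swamps the increase, switch to an unpigmented, folate-receptor-positive tumour. Brightness alone won't identify deposits in this model.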